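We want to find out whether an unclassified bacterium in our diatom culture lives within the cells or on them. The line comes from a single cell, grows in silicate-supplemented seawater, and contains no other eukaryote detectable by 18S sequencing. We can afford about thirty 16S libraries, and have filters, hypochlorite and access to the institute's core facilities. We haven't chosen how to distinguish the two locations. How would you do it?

A stray protist acting as the real host is the obvious concern, and your 18S result largely disposes of it. The choice that matters is between observing a position and deducing it from what a surface treatment removes. Deduction is cheap, but a loss has several possible meanings: the target was outside, the treatment got inside, or the target lives inside while keeping larger numbers outside.

With your supplies, the natural shortcut would be to bleach the diatoms and call anything depleted external. In a dinoflagellate host, though, that wash can reduce a real internal bacterium from about one read in three to fewer than one in twenty. It isn't known whether injury to internal DNA or removal of an extracellular stage is responsible. The evidence is narrow, and diatoms may differ, but I wouldn't assume that a porous frustule prevents either. You could wrongly rule out an endosymbiosis.

Use most of your libraries to compare filtrate with seawater-rinsed cells, in triplicate at early, middle and late growth, as abundance may swing severalfold. Enrichment on the cells earns the description "closely associated". If you add a bleached fraction and the taxon declines, give both percentages and leave its location open.

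Decide the location at the imaging core. Hybridize with a fluorescent probe specific to the taxon, run an antisense probe in parallel, and examine orthogonal confocal views to tell interior signal from signal on the frustule. Survey many cells, because a taxon that dominates the reads may occupy only a minority, and confirm by transmission electron microscopy if you can.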